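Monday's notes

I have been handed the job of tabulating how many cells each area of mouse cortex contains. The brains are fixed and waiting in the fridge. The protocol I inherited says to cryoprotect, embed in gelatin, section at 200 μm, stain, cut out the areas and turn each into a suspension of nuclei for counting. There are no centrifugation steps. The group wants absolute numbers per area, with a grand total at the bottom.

What would tell me that all the nuclei reached the suspensions? Repeat aliquots only show that I sample consistently. The blade itself should destroy just a few percent, yet the whole sequence of slicing, trimming and transferring can leave me about 25-30% short with no visible debris. Skipping washes will not protect me from that.

I therefore need a reference that bypasses the sequence. I will reserve one hemisphere per mouse, remove its cortex whole and count it, matching the edges and white matter treatment to the sliced side. Each small area will go into 500 μl containing DAPI, sampled directly from the homogenizer.

Dividing the intact count by the regional sum gives that mouse's multiplier. I will apply it to each area before averaging and keep both raw counts and multipliers in the table. I expect something near 1.4, though that figure is thinly supported.

The corrected totals will match automatically, so my real checks are consistency between mice and independent counts of intact cortex. I must also state that I assume symmetry and uniform proportional loss.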